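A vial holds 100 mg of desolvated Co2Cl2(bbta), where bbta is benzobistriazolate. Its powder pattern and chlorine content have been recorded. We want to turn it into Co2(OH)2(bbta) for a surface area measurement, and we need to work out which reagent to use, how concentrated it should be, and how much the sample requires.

Begin with what the instrument reports. For a nonporous mass fraction w, measured area ≈ (1 − w) × true area. The conversion must therefore remove chloride without creating another solid. KOH, despite its precedent, can create considerable Co(OH)2, probably because concentrated hydroxide pulls cobalt off the linker.

We thus need hydroxide that is dilute but does not run out. A weak base gives [OH⁻] ≈ √(Kb × C). For 1 M ammonia, this is √(1.8 × 10⁻⁵ × 1) M, or about 4 mM, over 200 times below 1 M KOH.

Next consider supply. Our sample contains about 0.58 mmol of chloride, while 100 mL of that solution holds 100 mmol of ammonia, ample to regenerate consumed hydroxide. Replacing the liquid removes released chloride.

This motivates the recipe of three room-temperature soaks, each lasting 24 hours in 100 mL of fresh 1 M aqueous ammonia, before thorough water washing and activation.

The argument does not prove these conditions optimal, and laboratories have had mixed outcomes. Test exchange by chlorine analysis, then test purity by diffraction and CHN analysis.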